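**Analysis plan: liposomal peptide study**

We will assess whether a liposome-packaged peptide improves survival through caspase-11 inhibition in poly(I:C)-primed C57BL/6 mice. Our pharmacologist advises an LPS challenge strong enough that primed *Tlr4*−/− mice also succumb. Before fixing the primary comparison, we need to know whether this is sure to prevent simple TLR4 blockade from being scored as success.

Under about 25 mg/kg LPS, primed mice die only with TLR4's help, so a blocker could pass. Yes, lasting rescue of *Tlr4*−/− mice from an otherwise lethal challenge excludes that as the sole action. The dose itself is established in only one colony, so we will pilot 25 mg/kg in PBS and escalate if those knockouts recover. Enzyme assays will address target identity. Our primary comparison will be peptide versus empty liposomes in *Tlr4*−/− mice followed beyond 48 hours, powered for about one-quarter survival, as expected with caspase-11 deletion.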